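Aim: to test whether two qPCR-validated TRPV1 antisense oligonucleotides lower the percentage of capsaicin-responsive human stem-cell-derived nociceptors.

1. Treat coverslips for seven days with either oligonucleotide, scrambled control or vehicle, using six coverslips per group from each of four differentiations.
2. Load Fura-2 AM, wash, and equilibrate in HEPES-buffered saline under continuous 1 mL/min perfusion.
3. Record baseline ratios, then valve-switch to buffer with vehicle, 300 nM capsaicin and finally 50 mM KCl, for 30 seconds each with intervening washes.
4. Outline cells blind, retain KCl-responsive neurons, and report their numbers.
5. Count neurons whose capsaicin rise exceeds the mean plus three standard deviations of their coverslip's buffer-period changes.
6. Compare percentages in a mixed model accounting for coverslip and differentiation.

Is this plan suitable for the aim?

A neuron on one of these coverslips meets flow, vehicle, capsaicin and potassium in turn, and each could influence its next response. Sudden flow can trigger calcium rises in mechanically sensitive neurons, which might be mistaken for capsaicin responses. Your cells equilibrate under continuous perfusion, however, and the vehicle period reproduces both the valve switch and the solvent exposure. Any disturbance from those is therefore built into each coverslip's threshold.

The order of stimuli also matters. Capsaicin desensitises TRPV1, but each cell receives it only once, and placing KCl last avoids a large calcium load before the measurement of interest. A strongly responding neuron could remain elevated and then fail the KCl criterion, selectively removing responders from the control groups. That is mainly a concern with prolonged or high-dose exposure. Thirty seconds at 300 nM followed by a wash should leave most neurons able to respond to 50 mM KCl, and your reported counts would help reveal uneven exclusion.

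Seven days of oligonucleotide exposure could harm neurons or alter their maturation. The scrambled and vehicle groups address general chemistry effects, the KCl step keeps unexcitable cells from being counted as successful knockdowns, and agreement between two sequences would make an off-target explanation less likely. A week also gives existing TRPV1 protein reasonable time to turn over, while the short period of dye loading and recording is unlikely to allow meaningful recovery.

Partial knockdown might shrink responses without pushing many cells below threshold. That would limit what a negative result says about TRPV1 abundance, but your stated aim is the percentage responding, and a moderate capsaicin dose suits it. Ratiometric imaging reduces the influence of uneven loading, and the model respects the grouping of cells within coverslips and differentiations.

I would go ahead as planned. I am fairly confident that the risk of a misleading result from handling or stimulus order is low, and that the design can show whether either oligonucleotide lowers the percentage of capsaicin-responsive nociceptors.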